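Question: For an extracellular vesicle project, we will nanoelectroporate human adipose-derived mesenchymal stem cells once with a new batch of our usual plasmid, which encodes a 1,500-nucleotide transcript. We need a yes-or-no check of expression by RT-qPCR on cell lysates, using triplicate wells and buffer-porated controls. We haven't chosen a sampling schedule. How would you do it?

Best answer: With any one-time stimulus, ask whether the response could be gone before you look. The pupil's brief constriction to a motion illusion, for instance, is missed if analysis starts a second or two late. That trap requires a signal that fades, and mRNA in your cells' vesicles is one, peaking around 8 hours and falling while secretion is still high.

You are assaying the cells themselves, however. In this system, cellular mRNA reaches its maximum at about 8 hours and remains high through 32, so an ordinary next-day sample answers your question.

Lyse all wells once, at 24 hours. Treat the RNA with DNase, include the customary controls lacking reverse transcriptase, and compare with the buffer-porated wells. A single time point is enough.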